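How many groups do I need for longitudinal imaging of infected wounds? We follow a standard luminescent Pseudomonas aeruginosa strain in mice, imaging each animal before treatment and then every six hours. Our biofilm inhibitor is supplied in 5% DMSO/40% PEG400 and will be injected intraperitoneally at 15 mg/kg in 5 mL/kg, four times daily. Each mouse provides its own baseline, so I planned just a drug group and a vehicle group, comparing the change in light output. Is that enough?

You need a saline group as well, but changing the vehicle matters more. PEG400 prevents P. aeruginosa growth at about 35%, and even 5% DMSO slows it. Together they can reduce organ counts and inflammation from a distant injection site. If they suppress infection in both your groups, the inhibitor has less left to improve. Neither a baseline image nor subtraction of the vehicle curve recovers that lost effect.

1. Obtain dry compound. You need 15 mg/kg divided by 5 mL/kg, which is 3 mg/mL.
2. Dissolve 2-hydroxypropyl-β-cyclodextrin or sulfobutylether-β-cyclodextrin at 10–20% w/v in sterile water. Add the compound and stir or sonicate. Check pH and tonicity, sterile-filter once clear, and assay concentration and stability.
3. If it will not dissolve, try a carboxymethylcellulose or hydroxypropylmethylcellulose suspension, or corn, sesame or cottonseed oil. Never give these intravenously.
4. Record growth curves of your imaging strain with each excipient, the complete vehicle and medium alone, at equal nutrient levels. Slower growth counts as interference.
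5. Compare the vehicle with equal-volume saline in a pilot in infected mice, using your planned route, dosing times and imaging. Add terminal colony counts, since light also depends on bacterial metabolism. Healthy mice cannot reveal masking.
6. Accept the vehicle only if any shift is small relative to the expected drug effect, then run saline, vehicle and drug groups. Judge the drug against vehicle, since comparing it with saline credits it with the vehicle's activity.
7. If DMSO or PEG proves unavoidable, minimize total exposure and size the groups for a smaller difference.

The animal evidence is limited to frequent subcutaneous dosing of the combined solvents in one burn model. Your schedule may interfere less, and the replacements are not proven inert, so let your pilot decide.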